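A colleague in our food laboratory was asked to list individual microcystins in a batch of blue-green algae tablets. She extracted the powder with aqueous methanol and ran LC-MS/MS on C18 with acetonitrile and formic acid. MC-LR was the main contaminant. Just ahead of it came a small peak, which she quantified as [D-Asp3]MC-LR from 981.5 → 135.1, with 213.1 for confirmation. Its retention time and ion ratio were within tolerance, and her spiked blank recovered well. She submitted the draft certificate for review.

The work is careful, but so far it supports only a figure for summed isomers. Material rich in MC-LR can contain dmAdda variants, which have lost a methyl from the Adda backbone. They share the 981.5 precursor, can elute with [D-Asp3]MC-LR, and keep the parts that yield 135.1 and 213.1. They can therefore raise the result without disturbing either identity check. A spiked blank contains none of them and cannot expose the error.

With equal response, the fractional overestimate is the amount of interferent divided by the amount of analyte. If coeluting variants were 1% of MC-LR and the analyte were 4%, the certificate would read a quarter too high.

I would ask for the following before signing.

1. Most importantly, reacquire the extract with 981.5 → 539.3 for quantitation and 981.5 → 375.2 for qualification. Among the isomers of concern, only [D-Asp3]MC-LR gives both. Add 599.4 as support.
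2. Acquire 553.3, 361.2 and 585.3 from the same precursor. These are the counterparts shifted by 14 Da, and coincident peaks beneath the analyte point to dmAdda variants.
3. Show that [Dha7]MC-LR is separated, because it also gives 539.3. If we have no standard, MC-LR marks its approximate position.
4. Establish quantitation limits for the new, weaker ions. Increase dwell times or concentrate the extract if needed.
5. Work out the tablet concentration three times, from 539.3, 375.2 and 135.1, each calibrated with authentic standard. Report the 539.3 value if 375.2 agrees. A higher value from 135.1 suggests that other isomers contributed to the draft figure.

Little is known about typical dmAdda levels, and the assignments rest on high-resolution fragmentation without authentic standards. We should verify the transitions and elution order on our own system. Had the customer wanted only total microcystins, this distinction would hardly matter.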